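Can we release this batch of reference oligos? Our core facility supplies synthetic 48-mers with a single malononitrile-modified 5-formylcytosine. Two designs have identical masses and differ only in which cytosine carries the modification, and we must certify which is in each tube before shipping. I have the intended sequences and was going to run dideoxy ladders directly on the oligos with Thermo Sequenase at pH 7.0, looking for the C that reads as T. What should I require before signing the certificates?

Require a positive signal for the adduct above a low pausing background. The main thing that gets you that background is less dATP and more dGTP.

Under your conditions, the enzyme inserts both A and G at the modified position. After A it pauses, leaving truncated products in every lane. Treating the site as a T and boosting dATP makes the ladder harder to read just where you need it.

1. Make the final nucleotide concentrations 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP in all tubes.
2. Prepare six 10 µL reactions per oligo, each with 3 pmol labelled primer, 4 pmol template and 2 U Thermo Sequenase.
3. Give four tubes one terminator apiece: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. Don't certify from these alone, because some ddGTP termination at the adduct can make it look like ordinary C.
4. Give the fifth 112.5 µM 3,7-dideaza-ddATP, which you may need to have synthesised. Hold the pH at 7.0, where its protonated base pairs with the adduct and discriminates against T. Use less if template T positions produce bands.
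5. Leave the sixth without terminator.
6. Incubate for two hours at 60 °C, then resolve everything on a denaturing gel.
7. Assign the adduct only where lane five has a strong band exceeding the background in lane six.

If lane six still shows heavy stalling relative to full-length product, step the dATP:dGTP ratio down, scaling each ordinary terminator with its dNTP. New stops elsewhere can mean dATP has become too scarce. Mass spectrometry of the stalled material can tell you which base went in.

Sign when the assigned position matches the design. Experience with this assay is limited to a few short synthetic templates, so check it against a known modified oligo. It supports a qualitative position call, and cannot certify percentage modification.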